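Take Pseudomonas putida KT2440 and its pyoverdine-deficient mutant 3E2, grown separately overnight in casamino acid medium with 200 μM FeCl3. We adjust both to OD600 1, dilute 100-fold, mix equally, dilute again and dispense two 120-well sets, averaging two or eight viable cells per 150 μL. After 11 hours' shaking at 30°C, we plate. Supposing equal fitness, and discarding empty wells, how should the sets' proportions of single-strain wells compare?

With equal fitness and little death, a well ends up with one strain because it received only that strain. For independent loading at a mean of λ cells, each strain is absent with probability exp(−λ/2), so the single-strain proportion among occupied wells is 2/(exp(λ/2) + 1).

That assumes equal OD means equal viable counts. The shared dilutions cancel from the strain ratio, but differences in cell size or overnight survival would not. Here the strains are close relatives grown alike, with enough iron to repress pyoverdine, so any mismatch should be modest. Even a 60:40 mixture would raise the predictions by only one or two percentage points.

Clumping wouldn't cancel either, because aggregates from separate overnight cultures contain one strain and reduce the number of independent founders. However, they would need to average about four cells to make eight cells behave like two, and the lower inoculum would become more segregated too. That much aggregation is unlikely in well-mixed, highly diluted suspensions. If your viable counts are colony counts, they already treat each persistent clump as one founder.

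Single-strain wells should therefore be about fifteen times as frequent in the two-cell set, at about 54% of occupied wells against 3.6% in the eight-cell set. Expect roughly 56 of 104 occupied wells in the first, after discarding 16 empty ones, and roughly four of 120 in the second, with either strain equally likely to be the sole occupant.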